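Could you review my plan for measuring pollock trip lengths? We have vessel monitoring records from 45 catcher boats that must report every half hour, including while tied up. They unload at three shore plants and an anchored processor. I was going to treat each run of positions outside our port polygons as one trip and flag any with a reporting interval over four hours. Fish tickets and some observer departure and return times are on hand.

Polygon splitting with gap flags is the usual approach, but it needs a position inside port, and roughly one trip in eight can lack one at an end despite the requirement. A silent delivery fuses two trips, and a flag leaves them fused.

Remove fixes implying over 14 knots. Give each plant and the processor a zone of up to 10 nautical miles, smaller where boats fish or pass. Then test gaps using spare time = gap − (d1 + d2)/v, with d1 and d2 the distances to port on either side and v the transit speed. A boat lost inbound 8 miles out and found outbound 10 miles out eleven hours later has, at 9 knots, nine hours spare. Split there, tuning each site's thresholds on observed trips.

Check that a fish ticket supports the delivery and names a reachable port. Extend both trips to the dock, using distance over speed for small zones and mean gap-free transit times, by port and direction, for large ones. Drop fragments of about four records or fewer, and expect observer times to agree within about an hour.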